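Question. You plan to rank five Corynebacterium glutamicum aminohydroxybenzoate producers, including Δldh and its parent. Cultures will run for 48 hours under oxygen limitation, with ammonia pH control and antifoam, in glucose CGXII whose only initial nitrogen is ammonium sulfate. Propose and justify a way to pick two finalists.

Model answer. All candidates share a simplified diet, which may fail some more than others and so exaggerate a modification's harm. Early-weaned mice, similarly, look badly stressed by maternal separation on recovery gel but hardly so on wet chow, possibly through malnutrition. This medium lacks CGXII's normal urea. Δldh will attain about half the parental biomass, inviting rejection as redox-limited.

That deficit depends on the medium, since urea restores approximately parental growth, though how is unproven. I would therefore test replicates with and without 5 g/L filter-sterilised urea, at fixed oxygen supply. I would pick finalists by titre per dry biomass at 48 hours, excluding any with negligible absolute titre. They would then face the parent in fed-batch, in the growth-restoring medium, where the initially poor grower may prove best.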